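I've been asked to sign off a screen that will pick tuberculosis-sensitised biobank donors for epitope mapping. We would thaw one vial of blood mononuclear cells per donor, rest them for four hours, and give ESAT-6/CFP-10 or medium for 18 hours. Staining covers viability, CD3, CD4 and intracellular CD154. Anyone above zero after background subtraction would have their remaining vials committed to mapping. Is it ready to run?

An irreversible choice here hangs on one activation marker exceeding its control by any amount. Two wells with the same true frequency rarely give the same count, and the busier the background, the wider the gap can be. Stimulation may add activation unrelated to recognition, too. A positive difference can thus come from someone with no specific cells.

Our sole marker is CD154, which can have high background in this format. It can be detected in half or more of people negative by interferon-gamma release assay (IGRA). I can't call all of that artefact, since the cause is unknown, the evidence is thin and other labs get mixed results. Still, we could spend irreplaceable vials on donors with nothing to map.

It isn't ready, because subtracted CD154 alone may greatly overcount sensitised donors. I'll add IFN-γ, TNF and IL-2, and select on CD4 cells making any of them. Positive and total counts from both wells will go into MIMOSA, a Bayesian mixture model. Donors must meet a false discovery rate of at most 0.01 and reach at least threefold background. Before releasing any mapping vials, I'll put known IGRA-positive and IGRA-negative donors from this bank through the identical screen, to check that the calls separate them.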